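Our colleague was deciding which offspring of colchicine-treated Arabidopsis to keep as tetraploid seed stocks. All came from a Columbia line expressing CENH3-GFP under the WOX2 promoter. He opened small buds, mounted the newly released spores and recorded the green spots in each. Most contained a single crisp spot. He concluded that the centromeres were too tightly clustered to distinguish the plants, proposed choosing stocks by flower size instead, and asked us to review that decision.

Repeat the counts on late uninucleate microspores before discarding any plant. The single spot is probably the autofluorescent body found in meiocytes, tetrads and young spores, including those of untransformed plants. It fades at the mid-uninucleate stage, and WOX2-driven labeling appears only afterwards, so these images say nothing about clustering.

Work through progressively older buds from a known diploid reporter plant and an untransformed plant without changing the microscope settings. Use the stage at which only the reporter plant shows dots. This check matters because the approach has not worked equally well in every lab.

Choose large, vacuolate spores with one decondensed nucleus. Reject cells with mitotic doublets, as well as older pollen, whose nuclei are diffusely labeled or too compact. For each candidate and the diploid, count three sets of at least 100 spores through the full nuclear depth.

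Keep plants whose distribution peaks at ten, against five in the diploid. Expect roughly a third of a new tetraploid's spores to miss ten, through both undercounting and real aneuploidy. Any claim of chromosome loss needs meiosis II spreads and inspection of tetrads for micronuclei.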